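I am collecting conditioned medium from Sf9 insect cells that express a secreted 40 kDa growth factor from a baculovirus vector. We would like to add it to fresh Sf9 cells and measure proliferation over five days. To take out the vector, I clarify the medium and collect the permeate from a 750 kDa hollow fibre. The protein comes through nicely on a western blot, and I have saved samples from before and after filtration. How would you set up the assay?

Begin by finding out whether live vector came through with your protein. Over five days, a small inoculum can spread through a well and halt division.

A nominal cutoff does not guarantee retention of large viruses. For scale, expect that several percent of oyster herpesvirus may escape a 750 kDa fibre, leaving a filtrate that kills injected oysters about as readily as the original. A 500 kDa fibre is the better starting point there, although the evidence is sparse and does not cover baculovirus.

1. Process a small aliquot sequentially at 750, 500 and 300 kDa, saving some of each permeate and matching volumes with fresh medium.
2. Measure vector genomes by qPCR. Work out log10(before/after) and, more usefully, copies per ml multiplied by ml per well.
3. Test every permeate for infection on Sf9 cells at your intended volume, including unfiltered and fresh medium controls. Passage apparent negatives once.
4. Adopt the highest cutoff with no detectable infectivity, and check protein recovery by blot.
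5. Retest the full batch, then measure proliferation against similarly filtered empty-vector medium.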